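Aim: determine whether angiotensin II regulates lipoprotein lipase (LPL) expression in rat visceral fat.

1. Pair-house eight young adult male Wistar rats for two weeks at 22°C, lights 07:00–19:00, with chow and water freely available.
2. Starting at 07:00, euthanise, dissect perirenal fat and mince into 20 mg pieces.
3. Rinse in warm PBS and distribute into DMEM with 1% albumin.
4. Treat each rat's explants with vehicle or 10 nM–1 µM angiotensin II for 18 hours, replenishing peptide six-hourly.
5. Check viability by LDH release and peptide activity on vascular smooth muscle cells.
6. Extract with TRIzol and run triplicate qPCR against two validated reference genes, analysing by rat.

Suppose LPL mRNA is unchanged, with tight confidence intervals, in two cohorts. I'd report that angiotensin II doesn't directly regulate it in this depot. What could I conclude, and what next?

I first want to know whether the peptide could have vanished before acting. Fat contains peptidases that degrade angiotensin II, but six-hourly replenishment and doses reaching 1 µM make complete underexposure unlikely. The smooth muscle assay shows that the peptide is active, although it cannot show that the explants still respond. So what could leave healthy explants unable to respond? They may retain the state they had at dissection, and every rat here is killed at the start of the light phase. The design assumes that this hour is irrelevant. That seems safe because the rats have just fed, each supplies its own control, and 18 hours in a dish ought to erase the donor's history. Pairing, however, only removes differences in baseline. It cannot restore a pathway that is inactive in both sets of wells.

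I could not predict from principle whether that happens here. It has been found experimentally that it can: perirenal fat taken at lights-on may show no response, while angiotensin II suppresses LPL mRNA in fat taken six or twelve hours later. Responsiveness appears to follow the signalling protein phospholipase C β4, and recent eating is not enough to secure it. The evidence is thin, but your 07:00 start carries a real risk of a false negative.

I would withhold the claim of no direct regulation and repeat with collection starting at 13:00, leaving chow available until euthanasia. I would keep the same doses and 18-hour treatment, and include a 07:00 group to check directly whether timing explains the null.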